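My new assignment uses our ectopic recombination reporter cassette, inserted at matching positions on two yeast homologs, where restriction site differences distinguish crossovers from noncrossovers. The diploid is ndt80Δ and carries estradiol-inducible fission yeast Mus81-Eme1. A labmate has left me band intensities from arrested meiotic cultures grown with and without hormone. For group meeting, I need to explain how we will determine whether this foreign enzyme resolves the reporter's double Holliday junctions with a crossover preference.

I must shut off new double-strand breaks after junctions have accumulated, and hold back the enzyme until background products stop appearing. Breakage persists in ndt80Δ cells whichever reporter they carry. Mus81-Eme1 would probably attack recently formed intermediates that would otherwise finish as noncrossovers. The hormone-free culture still makes those noncrossovers, so subtracting it could turn a true 1:1 outcome into apparent crossover specificity. The existing intensities can't settle the question.

First, I'll cross in REC104-FRB with RPL13A-FKBP12, fpr1Δ and tor1-1, so rapamycin can pull Rec104 out of the nucleus. Sgs1 stays, because crossover-designated junctions form poorly without it.

Second, I'll follow Zip1 staining until 80–85% of cells are completely synapsed, probably at seven hours, and split the culture into 1 µg/mL rapamycin and vehicle.

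Third, I'll give breaks about an hour to clear. That interval comes from HIS4::LEU2, so our cassette needs its own pilot. I want flat junction, crossover and noncrossover curves under rapamycin alone, with noncrossovers still increasing under vehicle. If the rapamycin curves drift upward, I'll verify depletion and push induction back.

Fourth, I'll sample both flasks, split each into 4 µM β-estradiol and vehicle, and keep sampling to about twelve hours.

Fifth, I'll measure junctions in psoralen-crosslinked DNA and products as percentages of lane signal, using our cassette's diagnostic digests. On two-dimensional gels, I should see mostly interhomolog double junctions that vanish as products arrive.

Finally, using only the flask that received both drugs, I'll compute (final crossovers − crossovers at induction) / (final noncrossovers − noncrossovers at induction). Provided our markers detect both classes comparably, about one means no preference.

To check that at this locus, I'll induce Cdc5 to comparable levels in mus81Δ and mlh3Δ strains, expecting crossover bias in the first and roughly equal products in the second. Even then, I'll only distinguish strong bias from little or none.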